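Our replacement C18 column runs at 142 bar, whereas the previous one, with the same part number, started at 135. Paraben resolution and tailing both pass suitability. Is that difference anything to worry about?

No, that's nothing to worry about. Seven bar is about 5%, well within normal variation between columns with the same part number, and comes from small differences in packing and frits. With resolution and tailing passing, you can carry on using it.

Record 142 bar as this column's baseline, along with the flow, eluent and temperature. A later sudden jump, or a steady climb of around 20% under the same conditions, would be your cue to check the guard cartridge or inlet frit for blockage.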